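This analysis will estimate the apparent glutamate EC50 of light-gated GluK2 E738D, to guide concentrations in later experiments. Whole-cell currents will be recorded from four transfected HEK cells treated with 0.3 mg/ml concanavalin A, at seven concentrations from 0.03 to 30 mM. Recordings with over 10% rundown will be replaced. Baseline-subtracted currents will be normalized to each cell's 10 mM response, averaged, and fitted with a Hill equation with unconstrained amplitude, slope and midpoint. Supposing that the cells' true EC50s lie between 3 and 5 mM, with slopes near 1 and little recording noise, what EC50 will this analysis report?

During each application, a receptor binds glutamate, opens and would ordinarily desensitize within milliseconds. If it spent most of the measurement desensitized, the curve could reflect that state more than activation. Concanavalin A largely suppresses GluK2 desensitization, however, and its binding persists over a typical recording. The low-affinity receptor also releases glutamate quickly during washes, so little should carry over between applications. The result is an apparent EC50 for lectin-treated receptors, which suits the stated purpose.

Over the following minutes, the cell is dialysed by the pipette and its current may decline, which could flatten the upper end of an ascending series. Replacing recordings with more than 10% rundown limits this distortion. The remaining drift might shift the midpoint by roughly 10–20% at worst, too little to change the choice of later concentrations.

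At the 10 mM reference concentration, the receptors are not saturated. With a slope of 1 and EC50s of 3–5 mM, they give about 67–77% of their maximal response. Fixing the top of the curve at 1 would therefore underestimate the EC50. Here the amplitude is free, and dividing by the 10 mM response merely rescales each curve vertically without moving its midpoint. The 30 mM point reaches about 86–91% of maximum, which constrains the plateau adequately when noise is low. Averaging curves with such similar midpoints barely changes the slope.

The analysis should report an EC50 of about 4 mM, within the true 3–5 mM range, with a Hill slope near 1 and a fitted maximum of about 1.3–1.5 times the 10 mM response. That is a sound guide for later experiments under the same conditions, with 4 mM giving about half-maximal activation and 30 mM nearly 90%.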